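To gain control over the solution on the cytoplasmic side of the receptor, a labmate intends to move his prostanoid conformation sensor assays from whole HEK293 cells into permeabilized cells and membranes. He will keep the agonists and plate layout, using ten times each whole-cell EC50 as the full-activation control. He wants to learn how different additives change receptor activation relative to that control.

The control dose is the weak point. Disrupting these cells lowers agonist potency about 5- to 30-fold at receptors including EP4, EP2 and TP, so expect that dose to give only about half the maximum after permeabilization. The loss is smaller at IP and isn't established for EP1, EP3, FP or DP1. Agreement between labs is also incomplete, so he needs his own comparison.

Using identical buffer, albumin and instrument, he should give intact and disrupted samples the control dose, then a saturating one, and divide the first response by the second. The test is valid if intact cells score about 0.9 or higher and more agonist adds nothing to either sample.

If both score about 0.9, his doses stand. A nearly flat sample needs its raw baselines examined before he spends more ligand. For a clear shortfall, he can provisionally expect an EC50 five to ten times higher in permeabilized cells, or 10 to 30 times higher in membranes. He should then fit a curve over 0.3 to 1,000 times the whole-cell EC50 and take his working doses from it.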